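Skimming a draft bacterial genome, I might decide that the strain had lost half its transfer RNA genes. In fact these genes cluster in repeats that short unpaired reads cannot span, so whole clusters fall out of an assembly that still looks nearly full length.

Bacteria with extreme GC content set a similar trap. Assemblies built from short reads first can omit entire gene clusters despite deep sequencing, possibly through library bias or collapsed repeats. Both inventories lose things selectively, and it takes a separately built inventory to show the holes.

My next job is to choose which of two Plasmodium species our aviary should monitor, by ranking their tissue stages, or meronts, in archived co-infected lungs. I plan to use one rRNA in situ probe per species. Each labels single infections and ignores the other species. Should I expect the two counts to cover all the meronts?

This total would also be built solely from what the method recovers. Unlabelled meronts would vanish like unassembled genes, although by another mechanism, perhaps folded rRNA blocking a probe. The better-detected species would gain share, and we might monitor the wrong one.

So I should allow for a possible shortfall in some birds, since probes that pass these controls can still miss meronts in mixed infections. For every lung I'll stain a section between the other two with a genus-wide probe and count matching regions. Any deficit beyond the variation between repeated genus sections goes down as unassigned. I'll rank a species first only if its count clearly exceeds half the genus count.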